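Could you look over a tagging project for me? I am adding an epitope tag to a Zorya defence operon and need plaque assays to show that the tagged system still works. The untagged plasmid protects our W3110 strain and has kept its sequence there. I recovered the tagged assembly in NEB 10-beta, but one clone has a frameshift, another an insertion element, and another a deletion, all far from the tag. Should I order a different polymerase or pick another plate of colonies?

I would change the recipient strain first. Unrelated disabling changes suggest that cells with a working operon are at a disadvantage, and an insertion element points to an event inside a cell. If the host is selecting broken copies, a better polymerase or more picking will probably bring you more of them.

Prepare competent W3110 and transform a fresh tagged assembly straight into it. Accept the lower colony yield, since you already know this strain maintains the active system. Assemble the untagged version alongside it, and put a portion of both reactions into 10-beta as a check. That check matters because support for this explanation is narrow and may not extend to Zorya.

Sequence several plasmids from each plate in full. If both versions break only in 10-beta, suspect the host. If only the tagged version breaks, suspect the tag. If the same error keeps appearing, examine your template and primers.

Freeze correct clones in W3110, then compare their titres with untagged, empty-vector and target-gene deletion controls using at least three independent cultures.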